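## DMSO/PEG400 injections can ease an infection without any drug

In burned mice infected with *Pseudomonas aeruginosa*, repeated subcutaneous injections of 5% DMSO/40% PEG400 lower gut permeability, gut inflammation and spleen bacterial counts. Expect gut permeability to fall by about half.

Comparing a drug in this vehicle with untreated animals therefore credits it with the vehicle's benefit. The vehicle also leaves less disease to treat, so you may need larger groups. Permeability stays well above uninfected levels, however, and it isn't established that the vehicle actually hides a drug's effect.

The improvement is known only for one strain in male burned mice given seven 100 µL injections within 19 hours. Whether it extends to lighter dosing, other routes, unburned hosts or other pathogens isn't established.

## Solvent or fluid?

In broth, 40% PEG400 stops *P. aeruginosa* growth, and 5% DMSO reduces it. The solvents' own antibacterial or anti-inflammatory activity may explain the improvement, but this isn't established in these mice. Alternatively, the extra fluid may resuscitate burned animals, in which case other aqueous vehicles could do the same.

## Control for the injections

Whichever explanation holds, judge your drug against vehicle given at the same volume, site and schedule, even when injecting away from the wound. Adding an untreated infected group is a workable way to reveal the vehicle's contribution, though it doesn't remove it.

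## Pilot before changing vehicles

Measure your primary endpoint in three infected, drug-free groups: vehicle, identically dosed saline and no injections. Use enough animals to detect a shift that would matter. Broth tests cannot replace this.

- If differences are clearly small relative to your expected drug effect, keep the vehicle.
- If saline and vehicle help equally, fluid is the likely cause. Keep the vehicle and match volumes.
- If vehicle beats saline, the solvents contribute, though this doesn't show how. Try another vehicle.

The first replacement to try is aqueous sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin, conventionally at 10–20% w/v. Neither is established as inert in this setting, and your compound may dissolve less well, so confirm solubility and repeat the pilot.

## When to keep DMSO/PEG400

Keep it if your pilot rules out a meaningful solvent effect, if your drug already clearly beats its matched vehicle control, or if you are evaluating the whole formulation against equal-volume saline. Otherwise, if the solvents shift your endpoint enough to matter, switch to a vehicle that dissolves your compound and passes the pilot. If none does, keep DMSO/PEG400 at the lowest practical exposure and size your groups to detect a smaller drug effect.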